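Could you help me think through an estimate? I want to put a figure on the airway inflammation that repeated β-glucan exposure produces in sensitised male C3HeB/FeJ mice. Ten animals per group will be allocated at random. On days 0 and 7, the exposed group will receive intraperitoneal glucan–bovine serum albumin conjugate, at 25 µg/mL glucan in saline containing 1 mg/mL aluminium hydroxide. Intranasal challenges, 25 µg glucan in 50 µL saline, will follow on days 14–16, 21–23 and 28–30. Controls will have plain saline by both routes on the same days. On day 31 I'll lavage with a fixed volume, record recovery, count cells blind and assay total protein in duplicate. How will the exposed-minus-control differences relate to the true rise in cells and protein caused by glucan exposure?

The one ingredient that gives me pause is the alum, since only the exposed mice receive it. To inflate your estimate, it would have to raise airway cells or protein by itself on day 31. However, it goes into the peritoneum, where its acute inflammation is mainly local and subsides over days, and the last dose comes 24 days before lavage. Any residual airway effect should be tiny beside that of nine glucan instillations, the last given just a day earlier. Alum's lasting contribution is to strengthen priming, which is part of the sensitised state you want to study. The albumin carrier is absent from the challenges, so it won't provoke a recall response in the lung.

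Both groups share the handling and intranasal fluid, while randomisation, blind counting and recorded recovery protect the comparison. The exposed-minus-control differences should therefore be fair estimates of the true rise in lavage cells and protein produced by this glucan sensitisation and challenge regimen, within the sampling error of ten mice per group.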